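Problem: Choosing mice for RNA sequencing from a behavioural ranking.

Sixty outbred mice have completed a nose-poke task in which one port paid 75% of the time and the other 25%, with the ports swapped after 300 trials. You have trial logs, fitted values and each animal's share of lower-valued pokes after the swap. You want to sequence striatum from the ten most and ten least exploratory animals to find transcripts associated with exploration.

Action: Rebuild the ranking before committing tissue. After the swap, the lower-valued port is usually the former favourite, so your top ten may be the most habitual mice, and your transcripts may track habit. Dropping the first trials will not fix this, because habit can outlast value relearning by dozens of pokes.

Rank the animals on lower-valued pokes during the plateau before the swap, when habit and value agree. Then split the later lower-valued pokes by port, dividing each count by the trials on which that port was valued lower. A mouse that scores high only at its former favourite may be habitual or slow to relearn.

Cross-check by fitting whole sessions with P(old) = logistic(βΔQ + κΔH), taking differences as old minus new. Q is value. Each port's trace H starts at zero and moves a fitted fraction η towards 1 when chosen and 0 otherwise. Low β indicates randomness, and high κ indicates habit.

This is not a validated correction. If it cannot separate simulated habitual mice from simulated random ones on your schedule, describe the transcripts as correlates of lower-value choice.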